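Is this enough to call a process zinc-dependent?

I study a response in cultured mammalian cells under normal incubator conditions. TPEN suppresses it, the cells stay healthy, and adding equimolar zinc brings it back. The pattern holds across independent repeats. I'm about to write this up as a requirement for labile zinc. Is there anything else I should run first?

Yes, run PSP-2 and its copper-loaded form. So far you have shown only that TPEN needs a vacant binding site.

People assume intracellular Cu(I) is held too firmly for TPEN to reach. However, oxygen oxidizes whatever TPEN picks up to Cu(II), making the transfer effectively one-way. That chemistry is established in buffer and should weaken under hypoxia or high free zinc, but assume it applies in your incubator. Zinc-filled TPEN hardly captures copper, so you would get your rescue either way.

Put vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I) in a single experiment, with toxicity checked beforehand for each. PSP-2 is Cu(I)-selective and cell-permeant. Don't swap in bathocuproine disulfonate, which stays outside. If you can, check cellular metals by inductively coupled plasma mass spectrometry.

Should PSP-2 copy TPEN while the loaded version is inert, you have evidence for copper and can't pin your result on zinc. Should both versions act, suspect side effects. Should copper fall with no change in your response, pursue zinc through imaging or transporter knockdown, remembering that TPEN also depletes manganese and iron.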